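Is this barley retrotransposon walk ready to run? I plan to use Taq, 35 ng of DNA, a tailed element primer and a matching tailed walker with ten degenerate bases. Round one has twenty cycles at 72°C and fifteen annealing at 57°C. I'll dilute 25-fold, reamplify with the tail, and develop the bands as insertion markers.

Look at how many chances your indiscriminate primer gets. A by-product that requires two improbable steps stays rare only while attempts are limited.

That is probably what keeps this method clean: junctions take one walker event and background takes two. Fifteen cycles at 57°C may give walker-only fragments time to form and multiply, and the tail would amplify them too. You could end up with markers unrelated to your element.

Keep the linear phase, but shorten the 57°C phase to two cycles, treating five as the ceiling. In maize, such a brief phase yields bands that are true junctions despite the repeats. I suspect barley will agree, but test it by reamplifying single-primer first rounds alongside the complete reaction. If only the complete one has discrete bands, proceed. If the walker alone has them, go down to one cycle.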